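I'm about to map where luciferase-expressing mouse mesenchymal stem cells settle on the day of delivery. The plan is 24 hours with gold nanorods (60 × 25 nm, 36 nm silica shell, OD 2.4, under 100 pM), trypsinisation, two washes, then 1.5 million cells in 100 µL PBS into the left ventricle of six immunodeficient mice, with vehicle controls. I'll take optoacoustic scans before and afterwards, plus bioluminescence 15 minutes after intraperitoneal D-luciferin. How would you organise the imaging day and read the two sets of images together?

Cells delivered into the left ventricle follow arterial flow and lodge largely because they are wider than capillaries. Nanorods could alter that pattern if they appreciably changed cell size, stiffness or clumping. However, each coated rod occupies roughly 0.001 µm³, so even ten thousand would fill under 1% of a cell of a few thousand cubic micrometres. With an inert silica surface and a viable single-cell suspension, a change in organ distribution is unlikely.

A more practical risk is a misplaced injection. Delivery into the right ventricle gives predominantly lung signal, while leakage gives a focal chest signal. Ultrasound guidance makes both less likely, and bioluminescence will reveal them.

Gold also remains visible after its host cell dies, and released rods can collect in the liver and spleen. This matters over days, but after two washes and within an hour or two of delivery, most gold should still be with the injected cells.

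The plan can go ahead. Stagger the mice and harvest cells in batches, checking viability and keeping an aliquot for a reference spectrum. Remove the fur, acquire the baseline multispectral scan, inject slowly, and repeat the scan with matched positioning, temperature and anaesthetic gas. Then give luciferin and image dorsally and ventrally at 15 minutes, keeping the interval from cell injection constant. Treat vehicle controls identically.

Unmix the nanorod spectrum from oxygenated and deoxygenated haemoglobin, and compare each organ with its own baseline and the vehicle group. Expect widespread bioluminescence, including the head and kidney regions, with optoacoustic increases where cells are concentrated, particularly the kidneys. Agreement indicates viable labelled cells, with optoacoustics supplying the finer location. Light alone usually means cells too sparse for optoacoustic detection, or in poorly accessible tissue such as lung. Gold alone may reflect attenuated light, dead cells or free rods. Compare regional patterns, since the two intensities will not scale together exactly.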